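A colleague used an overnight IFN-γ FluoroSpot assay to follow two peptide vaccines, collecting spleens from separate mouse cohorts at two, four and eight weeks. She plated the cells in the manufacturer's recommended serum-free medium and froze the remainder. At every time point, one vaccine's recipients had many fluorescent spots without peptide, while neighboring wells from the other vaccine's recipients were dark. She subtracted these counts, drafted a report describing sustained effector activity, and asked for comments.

Retest the banked cells in the original medium and in protein-free RPMI, side by side, before claiming sustained activity. One vaccine may have primed cells that recognize something in the commercial medium. They would light up at every time point, however dark the other group's wells were. Fluorescent detection offers no protection, because the stimulation happens during culture. Her subtraction may also have removed true peptide responders.

She should prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, omitting serum and any replacement. For each mouse from both vaccines, she should plate 400,000 cells per well in each medium for at most 24 hours, with matching peptide at 20 µg/mL, irrelevant peptide or none.

If only the original medium reproduces the background, and matching-minus-no-peptide counts hold up in RPMI, the report should describe medium-dependent background and use RPMI throughout. If everything fades, she should examine viability and a positive control. Spots persisting in both media would leave her interpretation plausible but unconfirmed. The artifact is thinly documented and no ingredient has been identified, so her own comparison must decide.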